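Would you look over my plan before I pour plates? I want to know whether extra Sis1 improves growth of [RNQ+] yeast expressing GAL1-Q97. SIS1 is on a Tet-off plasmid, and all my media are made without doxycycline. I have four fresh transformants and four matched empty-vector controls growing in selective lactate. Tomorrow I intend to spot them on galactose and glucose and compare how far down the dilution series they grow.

Go ahead as planned. An overnight galactose preculture helps when the suppressor and Q97 switch on together, because aggregation can then get ahead of rescue and leave only stray colonies. Without doxycycline, your Tet-off promoter is already active, so the extra Sis1 is present before Q97 is made.

Adjust the cultures to one density, spot tenfold dilutions on both selective media, and incubate at 30°C. Check loading on glucose, and read consistently better galactose growth than vector as suppression, provided Q97 is still expressed.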